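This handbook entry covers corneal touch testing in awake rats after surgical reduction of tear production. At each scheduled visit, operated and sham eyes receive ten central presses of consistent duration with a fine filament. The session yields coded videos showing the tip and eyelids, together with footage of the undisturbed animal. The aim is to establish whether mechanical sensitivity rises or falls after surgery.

1. Mark contact and lift-off for every press, because a fixed window can capture both pressure and withdrawal.
2. Log closures starting during contact, including those that displace the tip, apart from new closures just after lift-off. Early after excision, pressure blinks can decline while release blinks become common, so pooling can mimic hypersensitivity.
3. Set the release window on blinded pilot footage, trying half a second first. Long windows admit spontaneous blinks.
4. Express presses with any pressure blink as a percentage of valid presses to obtain sensitivity. Also report the release-only percentage and the sum at every visit, so that disagreement is visible.
5. Verify that controls respond about half the time, which allows change either way. Inspect equally long unstimulated windows, since dryness increases blinking.
6. When sensitivity drops but the sum climbs, write "reduced pressure responses with increased release blinking." Assign no cause to release blinks, because none is established. The pattern rests on little evidence, so compare the scores afresh in each model.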